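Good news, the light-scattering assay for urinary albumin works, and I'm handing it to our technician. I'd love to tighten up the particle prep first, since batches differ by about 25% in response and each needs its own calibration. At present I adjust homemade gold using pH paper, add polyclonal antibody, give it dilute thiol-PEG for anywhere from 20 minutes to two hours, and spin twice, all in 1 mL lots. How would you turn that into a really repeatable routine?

I'd fix the thiol-PEG time first. Thiols can gradually displace adsorbed antibody, so 20 minutes versus two hours could explain much of your spread. The loss varies between preparations and may be small with dilute PEG, so check yours. Split one coated batch, compare 10, 20, 60 and 120 minutes, and adopt the shortest time that gives a good response and a stable blank in urine. Time it to within two minutes and spin immediately, using a fresh PEG solution each time. If no time gives both, anchor the antibody through a sulfur-terminated PEG linker such as OPSS-PEG-SVA, which resists displacement better.

Next, make or buy one large gold stock, and record its peak wavelength and absorbance, because scattering depends steeply on particle size. Replace the pH paper, which is unreliable in weakly buffered colloid, with a fixed addition of borate, about 5 mM final at pH 8.5 to 9. Reserve one antibody lot in single-use aliquots, dose about 20% above the minimum that prevents salt aggregation, and coat for a timed hour.

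Then scale up to 20 to 50 mL, or pool small lots if larger spins give poor recovery. Specify g-force, time and residual volume, and resuspend to a fixed OD. One calibration can then cover weeks of work, with controls in each run.

For the handover, have the technician make three independent batches. Reasonable starting limits are a peak within 2 nm of your reference and low and high urine controls within 10% of target. Include a very high albumin sample, since antigen excess can read falsely low.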